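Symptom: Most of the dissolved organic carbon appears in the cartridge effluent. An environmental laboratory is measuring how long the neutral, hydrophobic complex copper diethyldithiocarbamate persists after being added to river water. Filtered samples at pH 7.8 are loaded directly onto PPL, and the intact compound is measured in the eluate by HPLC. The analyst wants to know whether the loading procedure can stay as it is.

Action: Continue loading at the river's own pH. Escaping carbon matters when the target is metal bound to natural freshwater ligands, which are mostly charged and carry it through the bed. In that case, acidifying to pH 2 improves retention enough to outweigh dissociation.

Here the target is already uncharged and hydrophobic, so its retention does not depend on protonating the river's organic matter. Acid would collect more background material and could damage the compound. Keep the existing procedure, with routine blanks and a matrix spike to verify recovery.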